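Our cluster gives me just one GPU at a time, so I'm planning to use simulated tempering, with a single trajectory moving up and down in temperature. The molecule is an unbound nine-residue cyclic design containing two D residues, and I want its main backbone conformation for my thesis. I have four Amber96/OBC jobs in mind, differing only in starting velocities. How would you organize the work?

Give each of those four jobs a different protocol, then pool them. Tempering repeats, like replica-exchange repeats, can reproduce a non-native structure. For small peptide rings in implicit solvent, new seeds reveal less disagreement than a new protocol does.

Queue the jobs as follows:

1. Keep one Amber96/OBC tempering run, lasting 10 μs, with eight temperatures from 300 to 500 K and moves every 6 ps.
2. Do the same with Amber14SB/GBN2.
3. Run Amber96/OBC replica exchange, with eight replicas from 300 to 455.5 K, 1 μs each, and swaps every 1 ps. The replicas can take turns on your GPU.
4. Do the same with Amber14SB/OBC.

Trim the opening 10% from every job and take the same number of 300 K frames from each. Align the combined set, keep enough backbone principal components for 80% of the variance, and cluster with HDBSCAN.

Protocols tend to go wrong in different places, so the most populated cluster is near-native for most designs like yours. Use its centroid in your thesis.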